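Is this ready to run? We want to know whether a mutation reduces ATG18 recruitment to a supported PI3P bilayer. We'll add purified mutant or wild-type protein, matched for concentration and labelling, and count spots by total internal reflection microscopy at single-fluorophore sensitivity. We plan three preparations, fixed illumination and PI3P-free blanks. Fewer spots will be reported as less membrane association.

Reading lost spots as lost binding can be risky, because a signal that needs molecules to congregate disappears when they merely disperse. In plant roots, autophagy proteins can turn diffuse while still sedimenting with membranes, perhaps because they occupy many tiny structures. Images there can put a block too early, and you would fractionate matched tissue and assess ATG8 lipidation separately.

For that to happen, though, a bound molecule has to be invisible without companions. Your microscope detects individual fluorophores. One labelled ATG18 sitting on the bilayer already makes a spot, so there is no clustering threshold for the mutant to fall below.

Yes, run it as written. Subtract the blank counts, compare spots per unit area across your three preparations, and report a reproducible decrease as reduced association with the bilayer.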